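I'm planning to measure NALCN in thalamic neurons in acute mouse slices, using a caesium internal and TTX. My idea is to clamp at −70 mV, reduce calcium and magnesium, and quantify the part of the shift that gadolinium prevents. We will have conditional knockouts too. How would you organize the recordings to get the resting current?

Reading the shift at rest is customary, but one voltage cannot reveal a mixed response. In cultured mouse neocortical neurons, the response reverses near −60 mV, well away from NALCN's 0 mV. Whether that extends to thalamus, slices or caesium is unknown, so test it.

Add 50 ms steps covering −100 to −50 mV, measuring the closing 5 ms. Take low minus normal divalents, then subtract the equivalent difference in 10 µM gadolinium to obtain D(V). Strongly negative reversal or time-dependent outward current indicates a mixture. In that case, estimate the resting current by driving force as 0.7 × D(−100).

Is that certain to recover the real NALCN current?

No. It assumes pure, ohmic NALCN and can overshoot or undershoot. If D(V)/V fails to plateau at the most negative steps, or inward current decays there, leave it unresolved. Even passing doesn't prove constant conductance.

Watch the seals and run your knockouts regardless. Keep the resting measurement if D(V) points linearly toward 0 mV; otherwise, report it together with the checked estimate.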